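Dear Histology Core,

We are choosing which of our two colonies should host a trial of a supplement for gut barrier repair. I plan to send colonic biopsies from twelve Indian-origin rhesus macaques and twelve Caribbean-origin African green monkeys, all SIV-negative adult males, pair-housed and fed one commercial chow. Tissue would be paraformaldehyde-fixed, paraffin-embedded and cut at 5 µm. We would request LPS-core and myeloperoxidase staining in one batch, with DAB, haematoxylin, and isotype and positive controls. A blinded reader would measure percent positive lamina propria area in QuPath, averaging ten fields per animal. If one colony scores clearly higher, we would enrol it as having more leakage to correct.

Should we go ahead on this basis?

Your choice depends on brown area meaning the same thing in two species, so I am asking what else could produce it. Endogenous peroxidase can develop DAB, and macrophage pigments can resemble it, but your isotype controls should expose both. Forceps and microtome blades can drag luminal bacteria onto tissue, although a reader can usually recognize surface debris. Fixation and paraffin solvents may mask or extract some antigen, but shared processing should affect both colonies similarly.

The antibodies concern me more. An LPS-core antibody selects for particular bacteria as well as marking their location. Commonly used clones recognize the core of E. coli and its relatives, and may barely detect abundant gut anaerobes such as Prevotella. Two host species with separate colony histories can carry quite different flora despite eating the same chow. Equally permeable colons could therefore give very different scores, while the isotype and positive controls both behave perfectly.

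Would myeloperoxidase rescue the comparison? Agreement would be somewhat reassuring, but it reports inflammatory cells rather than permeability, and enzyme content and antibody binding may differ between species. Tissue LPS also reflects how quickly macrophages clear it. Colony and species being inseparable is acceptable when you simply want the leakier group, but it matters when species can change the score without changing leakage. You could then enrol animals with little for the supplement to repair.

I would make one change before going ahead: base enrolment on a direct permeability measurement, such as labelled dextran flux across fresh colonic biopsies in Ussing chambers, with the staining as supporting evidence. I cannot say that the stains would rank your colonies wrongly, but I am fairly confident that the risk is too large to let them decide alone.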